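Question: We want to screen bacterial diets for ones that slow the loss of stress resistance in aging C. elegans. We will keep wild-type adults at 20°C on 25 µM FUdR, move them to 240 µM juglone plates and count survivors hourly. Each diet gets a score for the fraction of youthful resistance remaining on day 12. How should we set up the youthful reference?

Best answer: Your score lets one reference stand for the top of a curve. If a trait climbs before falling, an early reference sits below the top, and later losses look small or even become gains.

On acute juglone, resistance can peak near day 3, with day 1 adults dying sooner than day 12 adults. A day 1 reference could thus give a useless diet over 100% retention. Young worms might absorb more juglone, though that is untested, and real defenses can also strengthen early.

Don't rely on day 1 alone. Labs disagree about the early rise, so pilot days 1, 3, 5, 8 and 12 together on one fresh plate batch, with three biological replicates of twenty worms per age. Use the observed peak as your reference. For promising diets, repeat the age series and cross-check with paraquat and heat.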